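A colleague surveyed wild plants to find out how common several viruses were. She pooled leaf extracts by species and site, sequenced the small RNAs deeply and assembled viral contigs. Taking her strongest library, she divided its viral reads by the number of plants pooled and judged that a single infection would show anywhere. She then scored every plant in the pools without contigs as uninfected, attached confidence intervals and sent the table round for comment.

The zeros and their intervals should be withdrawn. Her calculation accounts for dilution, but viral small RNA yield also varies with virus load and host silencing. Similarly infected pools can differ a thousandfold, even within a species. Her best library therefore says nothing about sensitivity elsewhere, and a pool without contigs could consist mostly or wholly of infected plants.

The sequencing remains useful as a list of candidates, to which she should add viruses already reported in the area. The counts need three further steps.

1. Screen all pools for all candidates by RT-PCR, especially those she scored as uninfected. Use primers checked against her assemblies, with positive and negative controls.
2. Confirm products by sequencing, and repeat unexpected positives from a fresh extraction.
3. Assay each member of every pool that amplifies. Calculate prevalence as positives over plants tested, and put the binomial interval on that figure.

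If no material remains, she can claim at least one infected plant per strong library. For the rest, sequencing did not detect the virus and the number infected is unknown.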